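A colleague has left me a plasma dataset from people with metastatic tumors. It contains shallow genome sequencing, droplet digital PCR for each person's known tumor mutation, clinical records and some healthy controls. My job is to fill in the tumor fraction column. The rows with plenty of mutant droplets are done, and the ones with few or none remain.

I cannot assume these rows are tiny, since missing one mutation puts no cap on tumor DNA. I need ichorCNA, and I need its floor here. It might plateau around 5% even with low-purity settings, or it might reach zero, which would not prove absence. I will measure that using controls withheld from the normal panel plus patients independently known to have little disease, who may score higher. Anything on a plateau is unquantifiable. Anything far higher may be a PCR miss, so I will compare it with tissue, neighboring draws and the records.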